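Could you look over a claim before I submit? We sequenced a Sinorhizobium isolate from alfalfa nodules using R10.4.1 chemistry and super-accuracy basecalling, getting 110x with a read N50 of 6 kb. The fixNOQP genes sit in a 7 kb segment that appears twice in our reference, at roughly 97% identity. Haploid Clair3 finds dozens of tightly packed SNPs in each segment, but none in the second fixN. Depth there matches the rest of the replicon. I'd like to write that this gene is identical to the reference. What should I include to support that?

Those tightly packed SNPs inside a long duplication catch my eye. That combination can send reads to the opposite copy, watering down real alleles until Clair3 drops them. Swapped reads leave depth intact, and good calls nearby don't vouch for fixN.

First, get the duplication's boundaries by aligning the reference to itself. Pull base counts across both segments, and look for mixtures well beyond your single-copy noise, especially where one base belongs to the other segment.

Next, run Medaka with your basecaller's model. Its advantage here rests on very little evidence, so verify any new calls. Most other callers can share Clair3's blind spot.

The deciding step is to extract reads that extend well into unique sequence, preferably on both sides. Count them, because with your N50 they may be a minority. Build each copy's consensus from those, or use a de novo assembly that spans it. The mixtures should vanish. If they don't, consider a third copy or a mixed culture.

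Claim identity only if that consensus matches. Meanwhile, write that fixN has no calls but remains unresolved.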